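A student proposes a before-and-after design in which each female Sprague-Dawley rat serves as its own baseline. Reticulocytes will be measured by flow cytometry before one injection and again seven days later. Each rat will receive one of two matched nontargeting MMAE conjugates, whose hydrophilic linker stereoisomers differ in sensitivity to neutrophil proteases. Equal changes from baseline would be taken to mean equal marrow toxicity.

Would equal changes justify that conclusion?

They would not. Both conjugates can leave reticulocytes nearly normal at one week, although continued dosing depletes marrow far more with the sensitive linker.

Do individual baselines solve this?

No. They account for variation between animals, but each animal has still had only one dose.

What should the student do?

The student should add vehicle controls, inject 10 mg/kg intravenously on days 1, 8, 15 and 22, and decide from blood counts on days 23 and 29 together with day 29 marrow histology.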